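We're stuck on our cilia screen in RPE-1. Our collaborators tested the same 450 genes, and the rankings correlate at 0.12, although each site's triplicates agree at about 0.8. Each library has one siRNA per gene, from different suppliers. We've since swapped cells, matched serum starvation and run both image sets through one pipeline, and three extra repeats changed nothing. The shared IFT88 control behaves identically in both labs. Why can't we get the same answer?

Most likely, each lab is reproducibly measuring its own library's off-target effects. An siRNA represses many transcripts through its seed, bases 2 to 8 of the guide strand, and this often outweighs the intended knockdown in a screen. Your replicates share seeds, whereas the two libraries mostly don't, so more repeats can't help. The IFT88 result fits, since the same reagent gives the same answer in both labs. Unequal knockdown probably contributes too, and if few of the 450 genes affect cilia, there is little true signal for the rankings to share.

The quickest test is to swap siRNAs. Pick about 24 genes, including the strongest disagreements, and run both suppliers' reagents side by side at the same concentration in both labs. If the phenotype follows the siRNA, the libraries are responsible. Then run qPCR on a few discordant pairs. Equally good knockdown with different phenotypes points to off-targets, while poor knockdown by the inactive siRNA suggests a missed hit. If results follow the lab, compare transfection conditions, and if the original hits don't reproduce, check the plate maps and position effects.

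Meanwhile, get the sequences and check whether siRNAs sharing a seed score alike across unrelated genes, although libraries this small may have few matches. Also plot ciliation against cell count, because RPE-1 ciliation depends on density and cell cycle exit, so a toxic siRNA can pass for a cilia hit.

To get a list you both trust, take the genes scoring at either site, starting with any shared hits, and test three or four new siRNAs each, individually, at 5 to 10 nM. Require at least two with different seeds to agree. Confirm your favorites by rescue or with C911 controls, which retain the seed but should lose an on-target phenotype. If few survive, rescreen with high-complexity siRNA pools or CRISPRi, which dilute or avoid siRNA seed effects.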